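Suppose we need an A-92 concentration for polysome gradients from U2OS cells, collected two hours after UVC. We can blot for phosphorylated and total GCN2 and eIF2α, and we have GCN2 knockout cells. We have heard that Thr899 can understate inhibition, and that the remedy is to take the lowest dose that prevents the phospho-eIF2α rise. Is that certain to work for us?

It is the right first attempt, but success is not certain, because the pattern differs from one laboratory to another.

Each band records phosphate added minus phosphate removed, so two sites need not respond equally to one inhibitor. In irradiated U2OS cells, roughly 5 µM A-92 prevents the eIF2α increase while Thr899 changes little. Conceivably, weak remaining activity suffices for GCN2's own site but loses to phosphatases on eIF2α.

We therefore measure the response we want to stop. Call the phospho/total eIF2α ratio B with vehicle alone, U with UVC and vehicle, and D with UVC and drug. Irradiation adds U − B, of which D − B survives treatment. The surviving fraction is thus (D − B)/(U − B), and the knockout tests whether zero is the proper target.

D also includes any phosphorylation the drug provokes, as it does near 20 µM, so every dose needs an unirradiated partner.

Titrate from 1.25 to 20 µM and examine both sites. If they diverge, run the first gradients at the lowest dose that reaches the target while its partner stays at B.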